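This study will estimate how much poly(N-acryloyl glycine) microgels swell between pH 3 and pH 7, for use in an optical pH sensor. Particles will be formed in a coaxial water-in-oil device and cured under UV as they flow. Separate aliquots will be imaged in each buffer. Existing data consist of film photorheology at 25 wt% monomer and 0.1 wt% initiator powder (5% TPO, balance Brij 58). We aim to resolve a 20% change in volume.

Swelling will be calculated as the cubed ratio of mean diameters. With n particles per buffer and diameter coefficient of variation CV, its relative standard error is approximately 3 × CV × √(2/n). For 100 particles, a CV of 5% gives about 2%, whereas 50% gives about 20% and would hide the effect.

We will therefore not carry over the film loading. The powder is mainly surfactant, which lowers interfacial tension and can cause jetting and very broad sizes at 0.1 wt%.

Before collecting swelling data, we will screen tenfold dilutions by photorheology and adopt the lowest that gels reliably, provisionally 0.001 wt% powder. Monomer will remain at 25 wt%, near pH 3 and calcium-free. Illuminated volume divided by total flow will be about 20 minutes, and at least ten film gel times.

Because the safe loading is not established for our device, each batch must show a CV below 10% among about 100 particles in oil, plus high conversion by FTIR. Undercured batches will be remade with longer exposure first. Batches of small, variable particles will be remade with less powder or slower flow.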